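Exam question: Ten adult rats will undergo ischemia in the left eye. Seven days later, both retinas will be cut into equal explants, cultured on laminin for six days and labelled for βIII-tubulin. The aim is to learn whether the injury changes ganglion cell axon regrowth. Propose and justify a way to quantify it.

Model answer: Identity here hangs on one stain, used in damaged tissue. Markers are often common to lineages that their validation overlooked, and these get tallied with the target. The standard marker rule for dendritic cells, for example, also captures some macrophages in mouse colon.

The extra lineage in this case is glial. Ischemia causes more Müller cells and astrocytes to migrate from explants, and some express βIII-tubulin. Total labelled area could therefore favour the left eye with no additional axons.

I would co-stain for the glial marker GFAP and, on coded images, count continuous tubulin-positive fibres crossing a line 200 µm from the explant. Only GFAP-negative fibres qualify, since distance alone may not exclude glia. I would average five to eight explants per retina and compare each rat's eyes.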